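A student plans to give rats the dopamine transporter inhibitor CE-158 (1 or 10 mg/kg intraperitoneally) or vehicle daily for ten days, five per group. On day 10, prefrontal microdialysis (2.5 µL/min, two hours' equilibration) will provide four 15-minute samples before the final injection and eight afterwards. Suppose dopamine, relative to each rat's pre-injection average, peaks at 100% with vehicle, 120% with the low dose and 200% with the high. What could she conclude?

Dopamine stays flat after vehicle, so handling and injection do not explain the rises in the treated rats. Expressing each rat against its own baseline also cancels differences in probe recovery.

Nine earlier doses could have shifted those baselines, but would that change the reading? A doubling after injection is a real rise from whatever level the rat started at. The dose ranking is also hard to overturn. The increases are 100% and 20% of baseline, so the high-dose baseline would have to be only a fifth of the low-dose baseline for the absolute increases to be equal. That is implausible for a reuptake inhibitor, whose lingering action would tend to raise the baseline and shrink the percentage response. Her pre-injection concentrations would also reveal so large a difference.

She could conclude that, in repeatedly treated rats, CE-158 still acutely raises extracellular prefrontal dopamine, and more so at the higher dose. The 10 mg/kg dose roughly doubles it, while 1 mg/kg gives a small rise that may not be distinguishable from vehicle with five rats per group.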